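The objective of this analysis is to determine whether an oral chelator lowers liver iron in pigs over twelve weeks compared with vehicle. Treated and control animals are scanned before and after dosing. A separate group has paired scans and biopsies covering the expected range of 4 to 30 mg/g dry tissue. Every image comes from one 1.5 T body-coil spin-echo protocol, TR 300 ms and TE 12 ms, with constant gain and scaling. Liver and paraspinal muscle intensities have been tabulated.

The treatment comparison depends on precise iron estimates, since measurement error enters each change score twice. We will therefore derive iron from undivided mean liver intensity, S. With scanner scale constant and TR short, a liver/muscle ratio may cancel little while adding muscle variation, which would widen the confidence interval and could hide a real drug effect.

First, we will fit ln(iron) = a + b × S in the biopsied group. As evidence for omitting muscle is modest, we will also fit the ratio and compare percentage errors in pigs left out of the fit. The ratio will be used only if it predicts better, and the choice will be frozen before unblinding.

Next, each treatment and control scan will be converted using exp(a + b × S). We will compare final log iron between arms, adjusting for baseline, and bootstrap whole animals through both stages to include calibration uncertainty.

Weekly phantom scans will verify stability, because an upward drift in signal would resemble iron removal.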